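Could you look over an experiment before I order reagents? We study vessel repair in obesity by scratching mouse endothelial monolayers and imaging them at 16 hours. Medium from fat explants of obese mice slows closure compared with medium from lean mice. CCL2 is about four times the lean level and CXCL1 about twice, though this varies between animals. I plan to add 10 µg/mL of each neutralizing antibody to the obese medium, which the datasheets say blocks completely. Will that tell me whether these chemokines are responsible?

Replace your single dose with a titration in the scratch assay, and run every dose in both lean and obese medium. Your cells may need the lean level of these chemokines even though more slows them. Complete blockade would then carry them from too much signal to too little, leaving the gap open and making the real cause look irrelevant. The datasheet describes blockade and cannot tell you where migration recovers.

Start with 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL, shifting the range for potency and chemokine load. Keep steps to twofold or less, since one doubling can lose a rescue. Test each antibody alone and the pair, which may need less of each. Include a serum positive control, and isotype wells matched for total IgG in both media.

Measure both chemokines in every pair of media and calculate 1 − lean/obese. Your figures suggest removing three quarters of the CCL2 and half the CXCL1. This untested guide helps rank batches but does not convert into micrograms of antibody.

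Score percentage closure this way:

Rescue = (obese with antibody − obese with isotype)/(lean with isotype − obese with isotype).

Keep lean medium with isotype as the target, because two antibody-treated wells can match simply by both being slow. Choose the lowest dose that brings rescue near 1 and leaves lean wells at their usual speed. Repeat it and the doses on either side with medium from other mice. Retitrate when levels differ, as a dose suited to your richest batch may overshoot the rest.

If rescue fades at higher doses while lean wells slow and isotype does nothing, suspect over-neutralization. If lean wells slow without any rescue, try lower and intermediate doses before pursuing other mediators. Should full blockade leave lean wells unaffected, your original dose is reasonable.

The evidence for this bell-shaped response is thin and comes from trophoblasts, so check it by adding graded recombinant chemokines to lean medium. Titrate afresh if you move on to tube formation.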